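Anyone studying protein droplets would assume that a mutant which neither condenses nor works shows that condensation matters. I have been reading why that fails for TDP43. Replacing every aromatic residue in its disordered segments also removes two tryptophans that assist splicing separately. Changing just the phenylalanines stops droplets and mostly spares splicing.

My general note is that a broad alteration can make its intended target look indispensable by harming something alongside it.

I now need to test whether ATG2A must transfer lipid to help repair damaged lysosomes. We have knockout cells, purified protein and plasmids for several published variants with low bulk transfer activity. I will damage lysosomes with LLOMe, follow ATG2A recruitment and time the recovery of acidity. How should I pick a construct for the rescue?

Transfer is my equivalent of condensation, and tethering may be my tryptophans. A variant lacking both could delay recovery, and I would overrate transfer.

Published ATG2A transfer mutants can be poor tethers, on admittedly scant evidence, and normal expression and recruitment would not tell me. Nor can I assume that a tidy alternative exists, as it does for TDP43.

I will screen the variants against wild type for liposome capture, using lysosome-like lipids, a range of protein concentrations and a protein-free blank. I will choose one that captures normally but transfers poorly on those membranes. Without one, failed repair will leave both explanations standing.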